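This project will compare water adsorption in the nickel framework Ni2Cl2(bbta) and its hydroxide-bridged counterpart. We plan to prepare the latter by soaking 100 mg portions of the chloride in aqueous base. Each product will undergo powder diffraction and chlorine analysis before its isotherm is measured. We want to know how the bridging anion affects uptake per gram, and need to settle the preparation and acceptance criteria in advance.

In the cobalt analogue, Co2Cl2(bbta), aqueous KOH can leave significant Co(OH)2 beside the exchanged framework. Only limited diffraction data support this, and laboratories do not all get the same result. Ammonia largely avoids the impurity in the cobalt system. Whether either behavior extends to nickel is unsettled, so we will treat Ni(OH)2 as a possible contaminant and ammonia as the first thing to try.

Chloride loss and surviving framework peaks will not count as proof of purity. A mixture can show both, and its extra mass would distort uptake per gram.

1. We will wash and desolvate one precursor batch, record its powder pattern, and reserve some for the chloride isotherm.
2. We will soak 100 mg in 100 mL of 1 M aqueous ammonia for 24 hours at room temperature, filter, and repeat twice with fresh solution.
3. We will treat a second portion with aqueous KOH, so that the routes are compared on the same starting material.
4. Both solids will be filtered and soaked in water for three days, with daily changes until the liquid is no longer basic by pH paper.
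5. Both will be rinsed with methanol, dried under vacuum at 160 °C for 12 hours as for cobalt, and stored under nitrogen.
6. We will compare their powder patterns with the precursor and with Ni(OH)2 references. This search for a second phase is the main purity test. We will use synchrotron data where available, because a laboratory instrument may miss small amounts.
7. We will measure residual chlorine to establish whether exchange is complete.

A product passes if it remains crystalline, has essentially no chlorine and shows no Ni(OH)2 reflections. Our working expectation is that the ammonia portion will pass, and we will measure the water isotherm on it once it does, excluding any portion that fails.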